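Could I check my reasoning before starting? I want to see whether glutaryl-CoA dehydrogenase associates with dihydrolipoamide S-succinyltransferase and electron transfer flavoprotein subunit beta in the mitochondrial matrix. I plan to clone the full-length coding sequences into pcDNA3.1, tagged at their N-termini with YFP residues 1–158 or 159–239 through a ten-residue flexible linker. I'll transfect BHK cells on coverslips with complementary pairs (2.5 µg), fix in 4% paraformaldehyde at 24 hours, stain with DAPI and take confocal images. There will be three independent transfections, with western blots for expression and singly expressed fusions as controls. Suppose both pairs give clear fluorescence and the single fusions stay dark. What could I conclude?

Let's follow each fusion from the ribosome. GCDH and DLST enter mitochondria using cleavable N-terminal presequences, a few dozen residues long. We are putting roughly 90 or 170 residues of tag and linker ahead of them, which should largely prevent import. Even if some fusion were imported and processed, cleavage would separate the tag from its protein. ETFB lacks a cleaved presequence, but both pairs depend on GCDH.

Could we still get fluorescence? Overexpression could plausibly leave roughly micromolar amounts in the cytosol. Normal import takes minutes, whereas these stranded fusions have most of 24 hours to collide. The YFP halves assemble almost irreversibly and mature in roughly an hour, so chance encounters accumulate. Dark singles don't test that background, and DAPI doesn't identify mitochondria.

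We would therefore most likely be seeing complementation between mislocalised proteins, diffuse or aggregated in the cytosol, and could conclude nothing about association in the matrix. Let's move the tags to the C-termini, confirm colocalisation with a mitochondrial marker, and check for processed GCDH and DLST on the westerns. We also need an unrelated matrix protein carrying the complementary half at matched expression. Only signal clearly above that control would support specific association.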